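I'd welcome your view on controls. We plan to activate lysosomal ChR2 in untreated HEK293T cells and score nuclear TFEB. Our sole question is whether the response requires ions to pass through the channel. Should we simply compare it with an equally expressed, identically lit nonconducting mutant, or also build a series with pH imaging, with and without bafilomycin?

The simple comparison will do. Your setup does resemble one that misleads people, in which a leak is opened beside a running pump and assumed to empty the compartment. ChR2 in fact acidifies these lysosomes unless V-ATPase is blocked, perhaps because cation efflux makes pumping easier. That spoils any argument that depends on the pH having risen.

Yours doesn't depend on it. Acidification may well occur in your dishes, but whether pH goes up or down, a change caused by the open channel is still a consequence of ion flow. The extra series couldn't alter that answer.

Run the two constructs side by side and score them alike. If TFEB moves only with conducting ChR2, report that the response requires ion flow through it.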